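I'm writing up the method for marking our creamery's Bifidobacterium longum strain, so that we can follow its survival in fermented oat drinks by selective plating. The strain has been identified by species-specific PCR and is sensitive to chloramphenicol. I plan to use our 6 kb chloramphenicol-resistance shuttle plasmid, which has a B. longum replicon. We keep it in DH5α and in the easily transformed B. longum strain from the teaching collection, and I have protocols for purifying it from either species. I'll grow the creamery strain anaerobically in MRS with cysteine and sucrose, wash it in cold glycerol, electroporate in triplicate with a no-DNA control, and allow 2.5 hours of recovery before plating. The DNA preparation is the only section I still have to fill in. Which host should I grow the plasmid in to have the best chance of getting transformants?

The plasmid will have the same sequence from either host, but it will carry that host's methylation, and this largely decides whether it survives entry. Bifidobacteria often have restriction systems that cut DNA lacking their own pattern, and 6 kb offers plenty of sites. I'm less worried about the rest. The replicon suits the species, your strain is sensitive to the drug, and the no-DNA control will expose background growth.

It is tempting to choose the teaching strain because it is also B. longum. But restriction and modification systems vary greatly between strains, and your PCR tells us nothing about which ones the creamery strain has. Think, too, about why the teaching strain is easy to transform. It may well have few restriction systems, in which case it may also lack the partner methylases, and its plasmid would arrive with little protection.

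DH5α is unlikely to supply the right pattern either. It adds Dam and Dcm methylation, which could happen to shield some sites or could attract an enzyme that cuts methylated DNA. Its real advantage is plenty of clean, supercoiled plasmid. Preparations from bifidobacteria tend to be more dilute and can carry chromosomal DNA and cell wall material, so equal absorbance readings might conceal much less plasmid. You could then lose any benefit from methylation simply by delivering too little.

But do we have to accept either host's methylation? Neither pattern is known to protect the plasmid, and either could attract an enzyme that cuts methylated DNA. That applies to whatever marks the teaching strain adds just as much as to Dam and Dcm. Trying both preparations could therefore give two sets of empty plates for the same avoidable reason. With no evidence of a matching donor, the safer starting material is unmethylated plasmid. Conventional restriction enzymes can still cut it, so efficiency may be low, but you need only one good transformant.

I would write in a dam⁻ dcm⁻ E. coli strain as the host. Keep DH5α for the master stock, retransform the plasmid into the new strain, and purify it from there. This also preserves the practical advantage of E. coli, which is plenty of clean DNA. Confirm on a gel that the plasmid is intact, then electroporate roughly a microgram per cuvette with the replicates and control you have planned.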